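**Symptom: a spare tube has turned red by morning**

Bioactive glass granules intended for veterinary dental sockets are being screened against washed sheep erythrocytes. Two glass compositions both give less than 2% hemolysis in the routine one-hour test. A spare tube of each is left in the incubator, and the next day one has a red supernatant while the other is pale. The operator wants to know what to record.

**Likely cause:** The glass may be causing delayed lysis. It keeps releasing ions and shifting pH, so an hour can be too short to separate compositions. Evidence for this effect is limited and comes from a different material, and aging cells also lyse, so test it directly.

**Remedy:** For now, record "no hemolysis was detected at one hour." Set up fresh triplicates at equal loading for 1 hour and for 24 hours at 37 °C. Accompany each set with cells in saline, cells in water, and granules without cells. Spin down, respin the supernatant, read 541 nm minus 700 nm, and deduct the granule blank. Divide (sample − saline) by (water − saline), using tubes of the same age, and multiply by 100. Record both percentages and choose between glasses on the 24-hour figure.

**If the result is unclear:** Use fresher cells if the overnight saline tube lyses appreciably. Lower the loading if both glasses approach total lysis. Check supernatant pH, and incubate granules with dilute lysate for 24 hours, because glass that binds or degrades hemoglobin can leave a misleadingly pale tube.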